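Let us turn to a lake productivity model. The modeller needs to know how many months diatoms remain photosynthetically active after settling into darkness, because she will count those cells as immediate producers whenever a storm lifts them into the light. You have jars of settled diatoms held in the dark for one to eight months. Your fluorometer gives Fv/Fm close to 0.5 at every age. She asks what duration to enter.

You cannot give her a duration yet. Your readings show only that variable fluorescence persists, and it can persist without measurable electron flow. Entering eight months could credit idle cells with production.

Take samples of each age through a rapid light curve, using 20-second steps up to saturating irradiance. Multiply each step's irradiance by 0.5 and by the yield in the light, (Fm′ − F)/Fm′, to obtain relative electron transport. Give her the ages at which transport remains measurable. How quickly it fades in different algae is poorly known, so measure your own jars.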